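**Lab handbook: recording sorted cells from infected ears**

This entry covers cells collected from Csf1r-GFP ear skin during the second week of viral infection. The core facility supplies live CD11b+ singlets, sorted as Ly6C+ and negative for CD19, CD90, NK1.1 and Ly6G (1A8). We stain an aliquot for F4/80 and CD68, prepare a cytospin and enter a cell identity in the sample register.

1. Read the sort record. Ly6G+ cells in inflamed skin can arrive late and mimic macrophages in reporter expression, F4/80, CD68 and nuclear shape. This sort has already excluded them with a specific antibody, so the usual identification applies.
2. Compare GFP, F4/80 and CD68 with fluorescence-minus-one controls, because skin digests have appreciable background.
3. Inspect the cytospin to confirm that the cells are intact and mononuclear.
4. If these features agree, register the sample as "monocytes/macrophages." Attach the sort gates so that later users can see how it was defined.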